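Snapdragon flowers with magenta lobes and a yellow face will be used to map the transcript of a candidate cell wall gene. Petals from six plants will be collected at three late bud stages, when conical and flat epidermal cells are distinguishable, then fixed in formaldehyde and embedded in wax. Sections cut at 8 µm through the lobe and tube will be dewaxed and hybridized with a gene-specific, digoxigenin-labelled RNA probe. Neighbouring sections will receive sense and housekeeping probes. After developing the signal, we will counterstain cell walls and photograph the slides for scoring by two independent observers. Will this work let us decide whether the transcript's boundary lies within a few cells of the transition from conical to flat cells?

Your comparison needs both the transcript and the landmark to survive processing in their original positions. The colours will largely disappear, because alcohols and clearing solvents extract petal pigments. That would matter if you were mapping against the magenta and yellow border, but your landmark is cell shape, which is held by the wall. Dehydration may shrink the tissue, yet it moves the cells and their fixed RNA together, so a distance counted in cells stays the same.

The petals are also still developing, and a cell that looks flat in one bud might have become conical a day later. However, fixation captures shape and transcript at the same moment, and you read both in the same section. Your three stages should then reveal any shift between them. An oblique cut can make a cone look flatter, but these cells are generally wider than an 8 µm section, so a missed tip should misplace the transition by only a cell or so. Six plants and two observers will show you the size of that scatter.

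Next comes the question of whether the signal wanders while it develops. The usual digoxigenin detection deposits an insoluble product close to the bound probe, so any spread is normally within about one cell, which is finer than the resolution you need.

Finally, expanding petal cells become highly vacuolated, leaving a thin rim of cytoplasm. If one cell type holds less RNA per section, it could look negative and create a false boundary exactly where shape changes. Your housekeeping probe would fade at the same place and expose that, while the sense probe would reveal nonspecific sticking to the walls of either cell type.

So yes, provided the transcript is detectable, I am fairly confident that this work will tell you whether its boundary lies within a few cells of the conical to flat transition. The resolution is sufficient and the controls cover the plausible artefacts, so go ahead as planned.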